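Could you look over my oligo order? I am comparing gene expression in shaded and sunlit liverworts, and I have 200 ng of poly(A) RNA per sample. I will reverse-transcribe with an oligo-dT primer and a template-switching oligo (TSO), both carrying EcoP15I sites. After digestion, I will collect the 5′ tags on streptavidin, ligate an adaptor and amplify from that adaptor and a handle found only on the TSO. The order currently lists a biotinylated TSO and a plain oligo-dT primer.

In these libraries, an unmodified oligo-dT primer can give rise to byproducts that contain its own sequence and get sequenced along with the tags. Order both the primer and the TSO with 5′ biotin-TEG to suppress them.

The likely, though untested, cause is that reverse transcriptase copies the primer to its free 5′ end and switches onto the TSO. That product has both biotin and the handle, so it passes capture and PCR. A bulky end would obstruct the switch. Your poly(A)-end fragments will now bind the beads too, but without the handle they should not amplify exponentially.

Use about 1.2 µM of each oligo, hydrolyze the RNA after reverse transcription, and run about three PCR cycles with biotin-TEG on both primers. Digest, capture, ligate and amplify for about twelve cycles. Gel-purify the product comprising both adaptors and the roughly 25-base tag, then sequence from the ligated adaptor.

Evidence for the benefit is only qualitative, so check what fraction of unfiltered pilot reads contains the primer sequence in either orientation.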